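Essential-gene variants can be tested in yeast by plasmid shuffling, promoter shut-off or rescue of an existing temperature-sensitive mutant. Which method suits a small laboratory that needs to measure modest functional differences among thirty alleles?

I would use plasmid shuffling. It needs only one host strain and lets you measure each allele at steady state, at any temperature, with no residual wild-type protein to obscure small differences.

Cover a complete chromosomal deletion with the wild-type gene on a URA3 CEN plasmid. Dissecting a transformed heterozygous deletion diploid is an easy way to get this strain. Put the variants on a LEU2 CEN plasmid with the native promoter and terminator, transform, allow a day or two of growth with uracil, then select on 1 g/L 5-FOA. Include wild-type and empty-vector controls, plus a known weak allele if you have one.

Use 5-FOA only to remove the covering plasmid, since growth on it also reflects plasmid loss frequency. Confirm that survivors need uracil, then measure growth rates for at least four independent transformants per allele, with randomised well positions and wild type on every plate, on three separate days. This can usually resolve differences of around 5%. For smaller effects, compete each strain against a fluorescent reference for 20 to 30 generations. High or low temperature, or a relevant stress, often widens the gaps.

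The main weakness is that CEN copy number varies, and extra copies can mask a mild defect. Confirm the interesting alleles at the native locus and check protein levels by western blot. If you expect most effects to be only a few percent, integrate from the start. Resequence any allele that gives only rare 5-FOA survivors, as these may have picked up the wild-type sequence by recombination.

Promoter shut-off is better for studying what goes wrong with lethal alleles, but leaky expression and depletion time blur modest effects. Temperature-sensitive rescue is a quick first screen if you already have the mutant, although it confines you to the restrictive temperature and the resident protein may interact with your variants.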